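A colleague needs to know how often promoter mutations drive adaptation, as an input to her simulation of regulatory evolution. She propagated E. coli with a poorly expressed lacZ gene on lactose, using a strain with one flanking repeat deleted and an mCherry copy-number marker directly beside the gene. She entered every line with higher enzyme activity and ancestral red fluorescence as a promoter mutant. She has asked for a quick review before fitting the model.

The fit should wait, because that count may include amplifications. Deleting the repeat leaves repeat-independent duplications, which can outcompete rare promoter substitutions and need not include mCherry, since it contributes nothing to growth. She should measure lacZ dosage in freshly isolated clones by qPCR against a distant single-copy locus. At near-perfect efficiency, copies equal 2^(−ΔΔCt), where ΔΔCt is the target-minus-reference Ct difference in the clone less that in the ancestor. She should then sequence those clones' promoters and recount. Otherwise, the simulation may credit promoters with adaptation that came from extra copies.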